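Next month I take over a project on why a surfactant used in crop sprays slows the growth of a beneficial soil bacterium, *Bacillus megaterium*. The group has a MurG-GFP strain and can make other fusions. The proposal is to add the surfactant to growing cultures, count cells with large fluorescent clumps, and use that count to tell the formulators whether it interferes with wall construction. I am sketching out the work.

The count alone cannot answer them. In *B. subtilis*, large MurG foci appear with vancomycin and nisin, which stall wall synthesis, and with valinomycin, which lets it continue. Valinomycin also clusters fluid membrane domains. If, as seems likely, MurG is carried along with those domains, a surfactant that rearranges them could give me clumps too. I should expect the ambiguity in my species and test for it.

First, I will request GFP-MreB and GFP-MinD strains. MreB matters most, because its movement reports ongoing wall synthesis.

Second, I will find doses that lower growth by 50–70% without lysing cells. For references I will start at 10 µg/mL valinomycin, 0.5 µg/mL vancomycin and 0.8 µg/mL nisin, adjusting for this organism. Valinomycin requires growth with 300 mM KCl, so I need to check that the cells tolerate that medium and keep an untreated culture in it.

Third, I will treat at an OD600 of 0.3 and sample at 10 and 30 minutes. For each sample I will overlay two MreB images separated by 30 seconds, leaving out any protein that has clustered or come off the membrane. Vancomycin and nisin should stop the remaining spots, while untreated and valinomycin cells should show motion. I must see that contrast before interpreting the surfactant.

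Fourth, I will look for depolarization using 1 µM DiSC3(5) in 1% DMSO alongside MinD, which by itself can respond to non-depolarizing compounds.

Finally, a labmate will code MurG pictures of the references, plus CCCP as a second depolarizer. I will try sorting them by retained small foci, lost small foci or cytosolic fluorescence. If they separate in this species, the surfactant's pattern can serve as supporting evidence.

I will report interference with wall construction if properly localized MreB stops. If it keeps moving, I will report that synthesis continues at that dose, however striking the clumps.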